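A proteomics database search is meant to name the peptides in a digest. It customarily considers only those with at most two uncut sites. After a brief, hot digestion, many real peptides have more, and they are never scored.

Similarly, microbiologists who sort gut bacteria with a sugar-binding protein often discard species undetected in the starting sample. Sorting can lift rare species above the detection limit, so this clean-up loses real binders.

Both rules describe the ordinary case well and eliminate an unusual class before anyone examines it.

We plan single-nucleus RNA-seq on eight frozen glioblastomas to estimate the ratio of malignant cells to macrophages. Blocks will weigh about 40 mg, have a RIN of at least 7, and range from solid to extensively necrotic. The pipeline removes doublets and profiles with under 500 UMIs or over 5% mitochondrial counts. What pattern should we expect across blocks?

The mitochondrial limit corresponds to the search limit, and nuclei from dying regions to the long peptides and rare binders. In anaplastic thyroid carcinoma, death within the tissue can put much of the malignant compartment above 5%. Suspect the same in glioblastoma: necrotic blocks may return fewer nuclei and look falsely poor in cancer cells. Since preparation damage also raises the fraction, the readmitted nuclei need independent support.

1. Reserve sections adjacent to each block.
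2. Start with a ceiling of about 50%, a provisional value borrowed from thyroid tumors. Tabulate what 5%, 10% and 20% would remove per block.
3. Subcluster mitochondria-rich nuclei, checking lineage markers and inferred copy number.
4. Look in the sections for cleaved caspase-3, or a sharply bounded mitochondria-rich region by spatial transcriptomics.
5. Retain supported populations, remove low-complexity clusters lacking a lineage, and report the ratio with and without the readmitted nuclei.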